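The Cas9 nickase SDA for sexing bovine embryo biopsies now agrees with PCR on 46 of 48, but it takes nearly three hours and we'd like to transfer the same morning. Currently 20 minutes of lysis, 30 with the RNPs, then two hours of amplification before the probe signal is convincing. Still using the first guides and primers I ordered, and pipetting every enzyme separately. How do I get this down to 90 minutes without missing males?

Your best chance is screening new guides and primers, since amplification is the slow step and first designs are rarely the fastest. Aim for 10 minutes of lysis, 10 with RNPs and 60 of amplification, leaving 10 for handling.

1. Review the two disagreements first. If they were missed males, sensitivity or biopsy loss is already a problem, and simply reading earlier will miss more.

2. Target a male-specific Y repeat if you aren't already. A multicopy target such as TSPY gives far more starting material than SRY from a few cells.

3. Screen three or four guide pairs, then several primer pairs with the winner. Give each primer a 3′ overhang past the displaced flap with its own Tm above 50 °C, usually 15 to 25 bases. The opposite Cas9 seems to block the polymerase, so first-round strands can pair only with the other primer's overhang. That threshold is empirical, so compare a few lengths. Use about 30 pg of male DNA, roughly five cells, and choose the earliest signal that leaves female DNA negative.

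4. Tune that set with twofold steps of polymerase and RNP, then try 0.5 to 8 µM gp32. Too much gp32 inhibits, so expect an optimum.

5. Compare 0, 10 and 30 minutes of RNP incubation, loading the guides onto Cas9 beforehand. If zero works, merge that step with amplification.

6. Test 10 minutes of lysis on spare biopsies, since purified DNA won't reveal poor release. If you use proteinase K, keep the full heat inactivation.

7. Replace the separate additions with one RNP mix and one amplification mix, prepared on ice during biopsy. This saves time and avoids tiny, error-prone volumes.

To protect against missed males, call an embryo female only when a bovine autosomal control amplifies, ideally in a second colour in the same tube. Choose one no more sensitive than the Y assay, and treat failure as no result. Run weak male, female and wash medium controls each time.

Set the cutoff from your slowest weak male plus a margin, then validate blind against PCR. Detecting 60 of 60 males supports at least 95% sensitivity with 95% confidence.

If amplification still needs over an hour, move to LAMP, which is established for bovine embryo sexing and takes about 40 minutes at 63 to 65 °C.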